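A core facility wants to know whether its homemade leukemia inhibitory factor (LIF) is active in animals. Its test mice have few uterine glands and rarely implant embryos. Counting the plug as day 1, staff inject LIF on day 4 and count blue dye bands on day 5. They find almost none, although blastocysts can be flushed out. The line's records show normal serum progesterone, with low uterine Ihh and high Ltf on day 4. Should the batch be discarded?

A band forms where vessels leak around an attaching embryo. Attachment requires a blastocyst, active LIF and a progesterone-primed uterus together, so missing bands implicate the protein only if priming was complete.

Priming depends on the tissue's response to progesterone over time. Low Ihh with high Ltf suggests a weak response, whatever the serum level. A weak response may finish the job late, after injected LIF has cleared. It follows that:

Injection day = day 4 + priming lag.

To find the lag, measure Ihh, Hdc, Fst and Ltf in mutants on days 4 and 5 against day 4 controls. If they match on day 5, the lag is one day. Give 50 µg LIF intraperitoneally at 09:00 that day and count bands on day 6, confirming attachment with COX2 staining. Collect vehicle-treated mutants alongside, since some may implant unaided. An excess over vehicle indicates activity.

The one-day figure rests on a single line, so measure yours before judging the batch. If the markers never recover, these mice are unsuitable for the assay.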